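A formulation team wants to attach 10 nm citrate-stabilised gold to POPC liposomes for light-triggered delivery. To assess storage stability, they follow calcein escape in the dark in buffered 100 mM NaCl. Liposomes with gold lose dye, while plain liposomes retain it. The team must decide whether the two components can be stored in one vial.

Declaring the components incompatible would blame gold for something that may also require salt. Write release as background + G + S + J, representing gold, salt and their joint effect. The saline blank contains background + S, so subtraction leaves G + J, however flat that blank is.

To isolate G, replace NaCl with sucrose at equal osmolarity, buffer, pH and dose, and subtract a sucrose blank. Expect little release, even though gold can still bind and bend the membrane. That outcome would make low-salt storage worth testing, although saline leakage still matters on injection.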